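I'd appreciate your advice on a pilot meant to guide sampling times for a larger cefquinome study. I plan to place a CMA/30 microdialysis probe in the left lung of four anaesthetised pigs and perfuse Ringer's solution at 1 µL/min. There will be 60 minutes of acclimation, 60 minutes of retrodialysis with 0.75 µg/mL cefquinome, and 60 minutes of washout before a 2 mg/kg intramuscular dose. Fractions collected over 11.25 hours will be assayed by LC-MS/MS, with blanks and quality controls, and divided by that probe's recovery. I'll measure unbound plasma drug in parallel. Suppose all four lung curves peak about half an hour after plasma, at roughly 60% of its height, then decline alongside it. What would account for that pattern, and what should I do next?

At 1 µL/min, each microlitre of outlet dead volume delays the lung curve by a minute. Explaining your lag would take about 30 µL, whereas ordinary short tubing holds roughly a few. Provided fractions are plotted at their midpoints, the pattern reflects distribution: cefquinome takes time to enter lung interstitial fluid, blunting and delaying the peak, and then follows plasma down as the two exchange.

Next, calculate each pig's lung to unbound plasma AUC ratio, since the 60% peak ratio doesn't measure overall penetration. Then proceed to the larger study, sampling every 15 to 20 minutes through both peaks and more sparsely afterwards, continuing until concentrations fall below your target MIC.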